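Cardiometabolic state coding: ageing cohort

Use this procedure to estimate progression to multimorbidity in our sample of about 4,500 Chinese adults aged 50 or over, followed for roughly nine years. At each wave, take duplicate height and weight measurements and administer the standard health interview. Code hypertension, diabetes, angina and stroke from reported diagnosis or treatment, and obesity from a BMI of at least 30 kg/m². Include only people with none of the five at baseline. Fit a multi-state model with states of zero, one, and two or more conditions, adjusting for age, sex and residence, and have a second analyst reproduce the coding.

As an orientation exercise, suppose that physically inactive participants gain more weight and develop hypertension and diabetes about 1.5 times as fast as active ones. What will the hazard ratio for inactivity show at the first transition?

The model counts conditions without distinguishing between them. A participant leaves the zero state on acquiring any one of the five, so the first transition rate is the sum of five condition-specific rates. The hazard ratio for inactivity is therefore approximately an average of the five separate ratios, weighted by each condition's share of first events among active participants.

Because obesity is one of the five, weight gain can move someone into the next state directly. This could make the ratio largely a measure of weight gain if crossing the BMI threshold were a common first event. In older Chinese adults, however, average BMI is roughly 23 to 24 kg/m², and only a small minority reach 30. At a height of 1.60 m, moving from 24 to 30 takes about 15 kg, which is unusual after age 50. Hypertension is far more common and will supply most first events, with diabetes adding to them.

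As a rough illustration, suppose that hypertension and diabetes make up 75% of first events, obesity 5%, and angina and stroke 20%. If inactivity doubles the obesity rate and multiplies all the others by 1.5, the combined ratio is about 1.53. If it has no effect on angina or stroke, the ratio is about 1.43. Obesity contributes too few events to shift the result much. Any hypertension or diabetes caused by the extra weight is already included in the assumed 1.5.

Expect a hazard ratio of about 1.5 for the transition from zero conditions to one. With a cohort of this size and a reasonably large inactive group, the confidence interval should lie clearly above 1. Report it as inactive participants acquiring their first cardiometabolic condition about 50% faster than active participants of the same age, sex and residence, mainly through hypertension and diabetes.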